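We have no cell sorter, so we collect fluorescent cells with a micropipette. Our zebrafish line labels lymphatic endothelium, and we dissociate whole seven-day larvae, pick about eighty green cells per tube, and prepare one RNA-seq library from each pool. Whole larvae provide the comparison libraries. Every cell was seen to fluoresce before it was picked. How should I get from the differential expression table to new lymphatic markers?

Begin by writing the tissue of origin beside each of your strongest hits. Picking by eye still selects on fluorescence, and digestive cells can glow on their own or express a reporter weakly. A few acinar cells can contribute a great deal of enzyme RNA to a pool.

For a very abundant, tissue-exclusive transcript, enrichment approaches that tissue's share of picked RNA divided by its share of reference RNA. If pancreas hypothetically supplied 6% and 0.3%, its enzymes would approach twentyfold. A lymphatic gene that is scarce, or also expressed in veins, could score much lower.

If elastase, trypsin and chymotrypsinogen appear together, put them aside and flag genes that vary with them between tubes. Then locate established lymphatic-restricted genes and draw candidates from as deep as they lie. Confirm these by in situ hybridization in intact fish, because qPCR on the pools cannot identify the source cell.

Before collecting again, see whether you would pick anything from reporter-negative siblings, and examine carriers for visceral GFP. Removing the viscera should help, but that is a reasoned precaution, so verify it with enzyme qPCR.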